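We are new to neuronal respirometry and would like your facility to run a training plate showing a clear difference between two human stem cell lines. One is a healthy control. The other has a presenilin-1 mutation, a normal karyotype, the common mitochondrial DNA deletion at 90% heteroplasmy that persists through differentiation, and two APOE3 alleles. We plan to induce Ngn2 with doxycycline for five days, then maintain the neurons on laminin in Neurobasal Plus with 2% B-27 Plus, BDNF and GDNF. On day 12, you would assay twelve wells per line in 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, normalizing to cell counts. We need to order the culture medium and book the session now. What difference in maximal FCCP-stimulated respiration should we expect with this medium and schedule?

The obvious expectation is lower maximal respiration in the mutant line. A presenilin-1 mutation alone would make that uncertain, since its effects can depend on maturity and culture conditions, although laboratories report mixed findings on that dependence. The mitochondrial deletion matters much more. It removes genes for subunits of complexes I, IV and V, along with five transfer RNAs, and 90% heteroplasmy is well above the roughly 60% at which respiration typically begins to fail.

The medium could conceivably hide the defect. Young neurons in glucose-rich Neurobasal Plus can lean on glycolysis, lowering respiration in the control and narrowing a subtle gap. However, FCCP releases respiration from ATP demand, and the assay supplies pyruvate and glutamine alongside glucose. Day 12 Ngn2 neurons, although immature, should have enough respiratory capacity to reveal a severe limitation in the mutant.

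Compensation is another possibility. Cells can make more mitochondria, but the additional genomes would still be mostly deleted, making full rescue unlikely. Loss of the deletion through selection is excluded by its stated persistence through differentiation.

Poor survival could instead create a misleading difference. Here the high glucose and trophic support work in the experiment's favor by sustaining cells with weak respiration, while normalization to cell counts accounts for moderate losses. A medium that forces greater reliance on oxidation might simply cost mutant neurons.

Finally, more FCCP does not always produce more respiration. An excess inhibits it, and cells with a weak respiratory chain may reach that point sooner, so a single untested dose could distort the gap.

The medium should therefore be ordered as planned and the session booked for day 12. Maximal respiration per cell should be clearly lower in the mutant, plausibly half the control value or less, with little spare capacity. Confidence is high in the direction and in twelve wells per line resolving it, but the magnitude is only a judgment. The one practical precaution is to titrate FCCP in both lines through successive injections. The result should be described as a difference between the lines, probably driven by the deletion, because this comparison cannot isolate an effect of presenilin-1.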